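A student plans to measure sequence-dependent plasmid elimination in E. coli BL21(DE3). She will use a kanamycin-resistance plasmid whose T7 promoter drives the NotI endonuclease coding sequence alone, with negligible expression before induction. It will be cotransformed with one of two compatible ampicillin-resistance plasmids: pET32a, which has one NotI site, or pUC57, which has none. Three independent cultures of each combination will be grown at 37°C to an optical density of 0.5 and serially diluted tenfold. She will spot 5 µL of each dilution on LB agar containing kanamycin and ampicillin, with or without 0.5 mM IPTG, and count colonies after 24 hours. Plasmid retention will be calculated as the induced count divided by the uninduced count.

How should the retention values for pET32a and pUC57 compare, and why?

The obvious expectation is that induced NotI cuts pET32a at its single site, the linear plasmid is degraded, and the cells lose ampicillin resistance. Retention would then be very low for pET32a and close to one for pUC57, which cannot be cut.

That reasoning requires the plasmid to be the only target in the cell. NotI recognises the eight-base sequence GCGGCCGC, which is rare, but the E. coli chromosome is about 4.6 million base pairs long and contains roughly twenty such sites. The construct supplies the endonuclease without its protective methyltransferase, and the host's own methylation does not protect these sites. Induction will therefore cause repeated chromosomal double-strand breaks whichever plasmid is present. Recombination cannot keep up, because sister chromosomes are cut at the same positions.

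Both combinations should grow normally without IPTG and form very few colonies with it. The rare survivors will mostly be mutants that have lost NotI activity or T7 expression, so differences between their counts would say little about plasmid cutting. Plating on IPTG without ampicillin would expose the problem, since cells that had merely lost the target plasmid would grow, whereas these will still die. Measuring selective elimination would require a nuclease whose site is absent from the chromosome, such as I-SceI, with matched plasmids carrying or lacking that site.

Both retention values should therefore be near zero, because the assay is measuring host killing.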